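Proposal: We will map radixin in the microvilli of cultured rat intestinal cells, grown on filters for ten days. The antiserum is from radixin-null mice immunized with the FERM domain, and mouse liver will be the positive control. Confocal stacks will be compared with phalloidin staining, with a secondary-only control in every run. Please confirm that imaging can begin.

Review: Background from the anti-mouse secondary on rat material would show in your secondary-only control, so I am content there. However, the reagent is vouched for in one tissue and interpreted in another, where the balance between the target and similar proteins may differ. Each protein contributes according to its abundance multiplied by its reactivity, so a minor cross-reaction in the first setting can be the whole signal in the second.

Liver is rich in radixin, whereas intestinal epithelium is rich in ezrin, which has a very similar FERM domain and occupies microvilli. I suspect that you could obtain a handsome radixin map made largely of ezrin.

A knockout animal can make antibodies against paralogs that it still expresses. The evidence comes from blots of another family, so this serum needs its own test. Before imaging, blot your ten-day cultures beside liver for radixin, ezrin and moesin, with purified standards bracketing the signals. If radixin is undetectable, choose other cells. Otherwise, stain control cells alongside verified radixin and ezrin knockdowns. Should the signal follow ezrin, try adsorbing the serum against purified ezrin, and repeat the knockdown test before assigning radixin a location.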